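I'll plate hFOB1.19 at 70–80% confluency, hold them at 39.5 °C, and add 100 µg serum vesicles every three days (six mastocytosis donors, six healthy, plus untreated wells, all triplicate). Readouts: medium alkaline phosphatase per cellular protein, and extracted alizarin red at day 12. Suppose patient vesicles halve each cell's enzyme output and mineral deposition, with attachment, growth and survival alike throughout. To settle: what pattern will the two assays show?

Let's follow each signal from the cell to the plate reader. At 39.5 °C the temperature-sensitive T antigen is largely inactive, so the cells slow their division and differentiate. Since attachment, growth and survival are alike, we have similar cell numbers and roughly similar protein in every group. Half the enzyme output over the same protein gives half the ratio. Alizarin red is a whole-well measurement, but half the mineral per cell across the same number of cells also gives half the total.

Could added enzyme hide that? Culture serum contains alkaline phosphatase, and serum vesicles can carry some too. A shared background equal to the control cells' output would turn a true ratio of 0.5 into 0.75. To erase the difference, though, the patient preparation would need an excess activity matching everything the cells had lost. Most soluble serum enzyme is left behind during isolation, and nothing here suggests such an excess. Cell-free medium containing each preparation gives us the amount to subtract.

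We should also consider the floor of the mineral assay. Day 12 is fairly early, and deposition depends on the medium's phosphate and ascorbate supply. If mineral is sparse, dye retained by the cell layer will shrink the apparent difference. We are supposing that the cells do deposit mineral, however, and similar cell layers should retain similar background dye, so this affects the size of the drop without changing its direction. A stained, unmineralised layer provides that blank.

We should therefore see both assays fall together in the patient-vesicle wells. Alkaline phosphatase per cellular protein and extracted alizarin red should each be about half the control value after background subtraction, with somewhat smaller drops in the raw readings. Healthy-vesicle and untreated wells should be similar, provided healthy vesicles have no effect of their own.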